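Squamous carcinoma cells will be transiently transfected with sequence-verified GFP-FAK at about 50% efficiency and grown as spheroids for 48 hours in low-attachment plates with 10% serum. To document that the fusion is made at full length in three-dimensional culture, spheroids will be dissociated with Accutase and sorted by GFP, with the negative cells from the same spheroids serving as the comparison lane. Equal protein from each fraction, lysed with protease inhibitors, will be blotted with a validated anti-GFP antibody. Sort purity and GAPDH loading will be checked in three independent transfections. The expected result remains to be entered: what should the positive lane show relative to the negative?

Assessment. FAK runs at about 125 kDa and GFP adds about 27 kDa, so the intact fusion should migrate near 150 kDa. Whether that is the right entry depends on the protein persisting through spheroid culture and on the sort separating cells that contain it from cells that do not.

Loss of anchorage is the first consideration, because caspases and calpain can cleave FAK in detached or dying cells. Squamous carcinoma cells in low-attachment plates, however, aggregate and gain survival signals from cell contacts, supported here by 10% serum. Forty-eight hours leaves limited time for a necrotic core to develop, and ordinary scatter gating removes much of the dead material. Reduced adhesion may lower FAK phosphorylation, but that would neither remove the GFP epitope nor appreciably move the band.

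Dissociation is similarly unlikely to alter the result. Accutase acts on the cell surface, whereas the fusion is intracellular, and the enzyme is washed away before lysis with protease inhibitors. Dilution of the plasmid also matters little, since two days falls within the usual window of transient expression and the positive fraction is selected for fluorescence at harvest. Fluorescence alone could come from free GFP, but the construct is sequence-verified and the blot resolves that possibility directly by size.

The comparison lane could contain a little fusion protein, because dim transfectants may fall below the gate and doublets can be misassigned. Sharing a spheroid should not equalise the fractions, as a protein this large cannot pass through gap junctions. With roughly half the cells transfected, both populations should be plentiful, and the planned purity check will help account for any faint carryover. Endogenous FAK is invisible to anti-GFP in either lane.

The expected result is therefore a dominant band at approximately 150 to 155 kDa in the GFP-positive lane, absent or much weaker in the negative lane, with comparable GAPDH. This outcome is highly likely in all three transfections, and the experiment can proceed as designed.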